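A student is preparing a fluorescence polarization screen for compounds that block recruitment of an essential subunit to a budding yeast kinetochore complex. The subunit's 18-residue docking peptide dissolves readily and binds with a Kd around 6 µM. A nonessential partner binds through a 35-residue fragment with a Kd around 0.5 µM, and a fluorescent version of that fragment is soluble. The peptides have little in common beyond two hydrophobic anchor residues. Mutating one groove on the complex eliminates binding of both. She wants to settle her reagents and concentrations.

Question 1. Which peptide should carry the dye?

She should label the nonessential partner's fragment. The shared anchors and groove mutation point to a common site, and a tracer only needs to report whether that site is occupied. This fragment binds more tightly and already tolerates a dye.

Question 2. Why not label the peptide she wants to block?

At 1 µM protein, only about a seventh of it would be bound, giving little signal. Adding protein would consume material and make inhibitors look weaker. Its solubility might also vanish on labeling, even with the dye far from the motif.

Question 3. How should she set up and validate the assay?

She should measure the tracer's Kd, then set total protein to Kd × f/(1 − f) + f × L, where f is fraction bound and L is total tracer. A Kd of 0.5 µM, 40 nM tracer, and half binding require 0.52 µM. Titrating unlabeled docking peptide to about 120 µM should lower polarization sigmoidally toward the free-tracer value. Hits still need testing against the essential subunit.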